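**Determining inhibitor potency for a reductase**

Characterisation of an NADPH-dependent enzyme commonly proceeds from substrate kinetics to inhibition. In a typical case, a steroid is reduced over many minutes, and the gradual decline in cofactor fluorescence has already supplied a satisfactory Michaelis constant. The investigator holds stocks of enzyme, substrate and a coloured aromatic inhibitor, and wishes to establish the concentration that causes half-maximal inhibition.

When turnover is slow and the inhibitor dims NADPH, potency should be determined from stopped reactions by chromatography and mass spectrometry. A satisfactory Km does not qualify fluorescence for this task. Subsaturating substrate and inhibition shrink the enzymatic slope until enzyme-free blanks can lose signal faster than complete mixtures. Subtraction then yields activities below zero or far above 100%. Dose-specific NADPH standards merely rescale these rates, and extra enzyme is of little use once its concentration approaches the IC50. Product, by contrast, starts from essentially zero.

**Incubation.** Choose a substrate that forms a single product. Reasonable starting conditions are 1 µM enzyme, 12 µM NADPH and 0.1–100 µM inhibitor at pH 7.4, in triplicate. Prepare solvent-matched controls and inhibitor-containing blanks alongside. After three minutes at 37 °C, add substrate slightly below Km. Terminate every reaction with 200 µL cold acetonitrile at a fixed time, shown beforehand to lie in the linear range.

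**Work-up.** Add methyltestosterone as internal standard and remove protein by centrifugation. Dilute the supernatant with 1 mL buffer, extract into 5 mL tert-butyl methyl ether and evaporate. Derivatise the residue with 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) at 75 °C for 30 minutes.

**Measurement.** Perform GC-MS on a nonpolar column, confirming resolution of product from substrate. Convert product/internal-standard area ratios to concentrations using authentic product and a 1/x-weighted calibration. The quantification limit is a signal-to-noise ratio of 10. Blanks must be free of product.

**Calculation.** Obtain v = [product]/time and fit 100v/v₀ = 100/[1 + ([I]/IC50)^h], where v₀ is the control rate and h the slope factor.

**Scope.** The evidence is confined to one system and does not cover more elaborate optical corrections. Fluorescence may serve where inhibited slopes clearly exceed matched blanks, which can be verified by applying both readouts to the same wells.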